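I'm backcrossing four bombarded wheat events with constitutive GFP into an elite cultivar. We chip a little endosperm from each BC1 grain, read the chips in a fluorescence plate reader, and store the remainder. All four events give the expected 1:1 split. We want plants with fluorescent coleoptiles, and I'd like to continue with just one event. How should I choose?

First germinate stored grains from every event, including some with negative chips, and match each coleoptile's fluorescence to its own chip reading. Endosperm can express while the seedling stays dark, even with your promoter and a good 1:1 split. Losses average very roughly a tenth, though yours may differ, and occasionally take the whole event. For each event, divide the number positive in both tissues by the number of germinated grains with positive chips. Favour fractions near one, retain backup events, and pick crossing parents by their coleoptiles in each generation.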